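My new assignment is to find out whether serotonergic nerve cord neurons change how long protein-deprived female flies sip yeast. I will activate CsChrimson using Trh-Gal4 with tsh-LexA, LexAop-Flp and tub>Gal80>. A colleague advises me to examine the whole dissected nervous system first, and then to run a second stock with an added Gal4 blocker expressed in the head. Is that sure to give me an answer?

Without those steps, I could credit the cord with something the brain does. This flip-out also labels a few posterior lateral protocerebral (PLP) cells and lateral subesophageal (SEL) cells, which are situated much like sugar-responsive neurons. Its sip lengthening is known in day-starved males on 5 mM sucrose, where it is attributed to all three groups. I must measure the response of females on yeast myself.

Yes, imaging will show which groups detectably carry the channel. I will examine tagged CsChrimson in several females, using the same settings for the full driver and for siblings without the effector. Images cannot show which cells change sipping.

The blocker is an untried fix, so I must confirm that it removes brain expression and leaves the cord unchanged. Then I will run both stocks, equally deprived, each with unlit controls. An undiminished effect sends me to the cord. A reduced or absent one, with the original still responding, sends me to SEL and PLP too.

I will follow the advice, and name all labeled groups until that comparison is done.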